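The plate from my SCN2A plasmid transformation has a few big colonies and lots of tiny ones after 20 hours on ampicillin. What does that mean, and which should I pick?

Pick the tiny ones, provided they're well away from the big colonies. SCN2A cDNA is notoriously unstable in E. coli, and cells with intact plasmid usually grow slowly. There are three explanations worth considering, and where the small colonies sit is the quickest clue:

1. If they're scattered evenly, they're probably your intact clones, while the big ones carry deletions, insertions or mutations that relieve the toxicity. If this was a ligation, big ones may also be empty vector.
2. If they form halos around the big colonies, they're probably satellites, which lack plasmid and survive where the ampicillin has been destroyed. They won't grow when restreaked on fresh selection, and carbenicillin reduces the problem.
3. If they form a haze across the plate, the ampicillin may be weak. Untransformed cells will grow on that batch too, in which case pour new plates.

Take eight to twelve isolated small colonies, plus one big one for comparison. Streak each on fresh 100 µg/mL carbenicillin or ampicillin, and start 5 mL LB cultures with the same selection. Grow at 30°C, allowing about 24 hours and harvesting before they saturate. Slow growth and modest yields are normal, so be suspicious of a culture that races ahead.

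Screen the minipreps with a digest that gives several distinguishable bands, alongside the original DNA if you have some. Send two or three that pass for whole-plasmid sequencing, because point mutations are common and a digest will miss them. Freeze glycerol stocks from those same cultures, and sequence every later maxiprep too, since a good clone can go bad during scale-up.

If none is correct, check the starting DNA, then retransform into Stbl2 or NEB Stable and give the plates two days at 30°C or three at room temperature. Should it keep rearranging, move to a low-copy backbone or get an intron-stabilized SCN2A construct, which bacteria can't translate in full but mammalian cells splice normally. A last resort is resynthesis with synonymous codons as different from the native ones as practical, since routine codon optimization can leave a sodium channel unstable. That may not work for SCN2A, so resequence after regrowth and check its currents.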